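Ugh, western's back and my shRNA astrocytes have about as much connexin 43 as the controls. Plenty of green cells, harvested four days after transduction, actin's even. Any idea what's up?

My bet is a weak hairpin. GFP only shows that the vector got in, and connexin 43 turns over within hours, so lingering protein is unlikely. Four days can be early for vector expression, though, especially with AAV.

Run Gja1 qPCR against your control at days four and seven, with another blot at seven. If the RNA hasn't budged, check that the hairpin matches your species, then try three others, or CRISPRi if those fail.

Also count green cells against a nuclear stain. Below roughly 70 to 80 percent, untransduced cells can mask modest knockdown, so select or sort.

If RNA drops but the band stays, test the antibody on a connexin 43 negative lysate. Actin runs at almost the same size, so if you probed it first, use a fresh membrane.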